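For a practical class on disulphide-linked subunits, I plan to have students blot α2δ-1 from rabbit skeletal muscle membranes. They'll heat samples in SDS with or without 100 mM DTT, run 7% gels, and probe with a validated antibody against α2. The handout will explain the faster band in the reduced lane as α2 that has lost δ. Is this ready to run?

Your handout reads a change in mobility as the departure of a chain, which can mislead when the shift is the only evidence that two chains exist. Soluble, truncated α2δ-1 secreted from HEK293 cells, for instance, runs about 20 kDa lower on reduction despite being mostly uncleaved, and that remains unexplained.

The error requires material that has escaped processing, however. Yours is the native, membrane-anchored subunit from muscle, whose cleavage into α2 and δ is long established by protein chemistry. DTT really does separate those chains, and your students will be illustrating a known structure. The explanation is correct, so run the class as written.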